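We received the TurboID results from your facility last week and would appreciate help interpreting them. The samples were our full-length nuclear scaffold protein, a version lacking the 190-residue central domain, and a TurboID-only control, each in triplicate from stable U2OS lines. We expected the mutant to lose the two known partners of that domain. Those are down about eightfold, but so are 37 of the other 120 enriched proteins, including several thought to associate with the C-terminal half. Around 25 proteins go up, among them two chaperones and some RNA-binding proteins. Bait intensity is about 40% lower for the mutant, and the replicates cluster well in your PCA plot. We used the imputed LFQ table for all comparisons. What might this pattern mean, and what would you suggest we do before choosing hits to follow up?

Losing both known partners fits your prediction, but the wider changes suggest that the deletion also alters where the bait sits or how it folds. Gaining RNA-binding proteins could reflect relocation to nucleoli, speckles or cytoplasm, and the chaperones hint at partial misfolding. Lower bait abundance and imputation may add to this, although a 40% drop alone is unlikely to explain eightfold losses. Some C-terminal partners may also depend on the central domain for assembly or spacing.

Before choosing hits, we suggest the following:

1. Stain both lines for bait and biotinylation after your usual labelling, and check whether the deletion removes a localisation signal. This is the most informative experiment.
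2. Revisit the unimputed table. Test proteins measured in at least two replicates per bait, and list present/absent cases separately, because their imputed fold changes are arbitrary.
3. Filter each bait against TurboID alone, then normalise to bait using only peptides shared by both constructs. The missing peptides could explain part of that 40%.
4. Blot for bait and with streptavidin to compare expression, cleavage and labelling.

If localisation and expression match, prioritise proteins that still fall at least twofold at 5% FDR, and validate by co-IP or proximity ligation. A large deletion can disable intact neighbouring regions, so before assigning a hit to the central domain, test its binding to that domain and each flanking fragment alone. If an unrelated replacement of the same length restores a hit, the domain probably supplies spacing for that partner. If the mutant is mislocalised, repeat with a smaller deletion or binding-site point mutations, ideally with matched, inducible expression.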